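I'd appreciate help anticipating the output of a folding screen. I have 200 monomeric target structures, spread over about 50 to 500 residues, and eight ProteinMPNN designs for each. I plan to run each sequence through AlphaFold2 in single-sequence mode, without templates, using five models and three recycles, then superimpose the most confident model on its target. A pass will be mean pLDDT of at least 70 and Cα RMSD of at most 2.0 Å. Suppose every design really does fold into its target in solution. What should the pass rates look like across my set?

I picture one of these chains in solution, sampling conformations until its contacts settle it into the target. By assumption, it always gets there. But that molecule is never measured. What enters the screen is its sequence, without relatives or a template, and it gets an initial pass plus three recycles to be assembled. Those passes are not physical folding time.

If I am a 70-residue design, my contacts are fairly local, and ProteinMPNN has probably given me an unusually clear sequence signal, so the predictor can often place me. If I am 400 residues long, I have many more possible strand pairings and packing arrangements, with no covariation to choose among them. I may be scored while still misassembled, although my real counterpart is folded. Five models help only partly, since they share that missing information.

The fixed cutoff also treats me more harshly as I grow. A modest hinge error can push my global RMSD beyond 2 Å even when each domain is right. Both effects would have to be rare to keep pass rates flat, and at several hundred residues I expect them to be common.

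I therefore expect pass rates well below 100% overall, falling strongly with length. Roughly, many or most designs under 150 residues should pass, but only a small minority beyond 300, with regular helical folds doing better and some large targets losing all eight. Every failure here is a false negative. I would report rates by length, calibrate against known folders of similar size, and recheck long designs with ESMFold, more recycles and per-domain RMSD before discarding them.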